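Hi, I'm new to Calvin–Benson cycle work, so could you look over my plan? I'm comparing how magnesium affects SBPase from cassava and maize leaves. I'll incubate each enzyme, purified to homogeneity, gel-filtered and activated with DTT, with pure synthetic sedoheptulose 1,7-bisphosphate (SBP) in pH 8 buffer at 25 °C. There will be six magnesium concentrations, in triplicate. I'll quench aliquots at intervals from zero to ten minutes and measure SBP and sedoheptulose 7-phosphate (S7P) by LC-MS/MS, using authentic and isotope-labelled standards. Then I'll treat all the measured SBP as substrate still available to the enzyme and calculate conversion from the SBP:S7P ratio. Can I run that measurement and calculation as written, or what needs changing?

It helps to picture what the instrument counts as SBP. In water, this sugar phosphate is a mixture of ring forms and a little open chain, and your measurement adds them together. An enzyme generally prefers one form, so the total could mislead if the others were stuck. But phosphorylated ketose rings like these open and close on a timescale of seconds or less, while your assay lasts 600 seconds. The preferred form is replenished as it is used, leaving the whole pool available.

Magnesium also divides SBP into bound and free portions, and their sizes will differ across your six concentrations. These exchange in far less than a second, so binding does not lock substrate away. It can alter the reaction rate, but that is part of the magnesium response you want to compare. Likewise, accumulating phosphate may slow the enzyme without making the measured conversion wrong.

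Next, consider whether the sugar can go anywhere else. In a leaf extract, aldolase, transketolase and other phosphatases could consume your substrate or product. Your homogeneous enzymes exclude those routes, and gel filtration removes small molecules carried over from the leaves. Each SBP used therefore gives one S7P, the reaction is effectively irreversible, and spontaneous hydrolysis over ten minutes at pH 8 and 25 °C is negligible.

Finally, the two compounds give different signals per molecule, and magnesium salts can suppress those signals. Your authentic standards convert signal to concentration, while the labelled standards correct for suppression. The zero-time sample also shows any S7P present before the reaction gets going. The ratio you obtain is thus a true ratio of amounts.

Yes, run the measurement and calculation as written, treating all measured SBP as available substrate. Using your calibrated molar concentrations, the fraction converted is S7P divided by the sum of SBP and S7P. I am confident this is sound for both the cassava and maize enzymes.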